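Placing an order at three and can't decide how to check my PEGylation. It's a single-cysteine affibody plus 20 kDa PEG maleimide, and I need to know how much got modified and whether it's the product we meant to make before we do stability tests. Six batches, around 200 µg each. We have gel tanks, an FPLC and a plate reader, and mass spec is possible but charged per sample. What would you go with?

I'd use SDS-PAGE for all six, then pay for mass spec on one representative batch and the unmodified protein. Order 4 to 20% gels (or Tris-tricine to resolve the affibody better), Coomassie, barium chloride and iodine solution.

1. Run 2 to 5 µg of each batch beside free PEG and a dilution series of starting protein. Include nonreduced lanes to spot disulfide dimer. If dimer persists despite TCEP, try 10 mM DTT and desalt before repeating the coupling, since more PEG or a longer reaction risks modifying lysines.
2. Estimate conversion from the unmodified band remaining against that series, using equal input protein, because PEG alters staining. Expect one conjugate band at roughly 40 to 60 kDa, well above its true mass. A higher band suggests double PEGylation.
3. Stain a duplicate gel for PEG with 5% barium chloride for ten minutes, then dilute iodine, and photograph it promptly. Your product should take both stains, though free PEG may run nearby.
4. Ask for MALDI on the conjugate, expecting a broad peak about 20 kDa above the parent. This confirms one PEG but not its position. For that, block the cysteine with N-ethylmaleimide and check that PEGylation disappears.

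If you already have an analytical Superdex 200 column, 20 to 50 µg per run gives better percentages at 280 nm, where PEG barely absorbs, and a baseline for aggregation during stability testing. Avoid boiling your gel samples, since heat can release PEG and understate conversion.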